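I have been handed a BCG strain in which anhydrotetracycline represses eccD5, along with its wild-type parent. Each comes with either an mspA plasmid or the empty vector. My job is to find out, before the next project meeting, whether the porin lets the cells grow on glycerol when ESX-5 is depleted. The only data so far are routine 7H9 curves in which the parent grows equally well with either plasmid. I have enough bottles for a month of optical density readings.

Those parent curves cannot clear the medium for me. In M. tuberculosis, wild type carrying MspA tolerates 7H9, yet a conditional eccD5 strain carrying it can lag even without repression. The broth holds about 4 µM copper and 3.5 µM zinc, and either alone is inhibitory, although the iron is tolerated. If I dropped only copper, I could still mistake full rescue for partial rescue. Both must go, so I cannot use the powder.

Per litre, I will combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. I will add no copper, zinc, iron, albumin enrichment or Tween. Even the parent will grow more slowly and to a lower density, so my comparisons must stay within a medium. If growth is too poor, I will first restore 40 mg/L ferric ammonium citrate.

I need all four strains with and without repression, on matched antibiotics, since kanamycin can chelate copper and hide sensitivity. The repressed cultures get three days in 100 ng/mL anhydrotetracycline. Then I will wash everything, inoculate at OD600 0.01 and replenish the drug weekly.

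The evidence rests on one M. tuberculosis strain, with no known toxicity threshold, so I will check BCG by separately adding back 1 mg/L copper sulfate hydrate, 1 mg/L zinc sulfate hydrate and the iron. If the unrepressed porin strain trails its vector partner, I will suspect metals first.

I will call it rescue if the repressed porin strain matches the unrepressed controls, the repressed vector strain stays inhibited, and nothing grows without glycerol. I also need an immunoblot showing continued EccD5 depletion and a lipid analysis showing PDIM, whose loss raises permeability by itself. Growth after a long lag could be adaptation or suppressors.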